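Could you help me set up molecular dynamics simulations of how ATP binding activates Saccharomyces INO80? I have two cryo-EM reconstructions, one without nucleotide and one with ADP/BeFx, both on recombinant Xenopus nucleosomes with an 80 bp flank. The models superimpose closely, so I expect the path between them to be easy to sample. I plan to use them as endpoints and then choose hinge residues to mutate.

Secure the endpoints first, because both models probably represent the ground state. Xenopus histones mask INO80's response to the analog and cut sliding roughly 45-fold, despite normal flank sensing.

Reconstitute your DNA with yeast H2A, H2B and H3, retaining Xenopus H4, which matters little. Verify faster sliding side by side at 10°C, then recollect both datasets. Look for closed ATPase lobes and further unwrapping. Keep good particles with weak Arp8 density, which may be the activated ones, although that link is only correlative. Simulate and choose hinges from the new pair.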